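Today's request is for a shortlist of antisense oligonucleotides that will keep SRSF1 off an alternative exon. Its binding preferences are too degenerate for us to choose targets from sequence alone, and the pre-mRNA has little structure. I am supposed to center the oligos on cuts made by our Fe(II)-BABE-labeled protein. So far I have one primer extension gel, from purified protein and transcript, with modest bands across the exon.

I should not order from that gel, since some cuts may mark weak sites available only on bare RNA. First I will remap with 0.1 µM transcript and roughly 1 µM conjugate in 9% nuclear extract, supplemented with 1 mM ATP and 20 mM creatine phosphate. Competition from nuclear proteins probably reduces incidental binding enough to justify losing some radicals. That benefit is not broadly established, so I will test several doses alongside extract-free tubes. The oligos will target cuts that repeatedly rise furthest above a matched cysteine-free mock conjugate, and splicing assays will show whether blocking them matters.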